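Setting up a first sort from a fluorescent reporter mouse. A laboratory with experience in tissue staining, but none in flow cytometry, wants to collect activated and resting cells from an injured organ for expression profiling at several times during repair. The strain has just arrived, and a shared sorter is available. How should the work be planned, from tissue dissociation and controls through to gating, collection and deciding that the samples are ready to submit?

Start with a pilot to confirm that the reporter marks activated cells at each time point, since fluorescence can lag behind activation and outlast it. Use your strength by co-staining sections for the reporter and the endogenous protein. Count agreement both ways, since early negatives may include many activated cells.

- Plan the panel with the facility, and optimise a short, tissue-appropriate digest.
- Bring injured reporter-negative tissue for autofluorescence, uninjured reporter tissue, single-colour controls and fluorescence-minus-one controls.
- Gate on live singlets, then lineage, then reporter, using a 100 µm nozzle.
- Collect roughly 10,000 to 50,000 cells per fraction into lysis buffer, from four or five mice per time point.
- Submit when a separate aliquot shows about 95% purity, RIN exceeds 7, qPCR confirms that activation markers differ between fractions, and few sorted negatives stain for the protein.

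If the reporter fails these checks, use a validated later day, sort fixed cells on the protein after piloting RNA quality, or use single-cell sequencing of the whole lineage.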